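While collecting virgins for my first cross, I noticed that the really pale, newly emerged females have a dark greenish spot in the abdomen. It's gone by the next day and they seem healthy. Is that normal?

Yes, that's completely normal. The spot is the meconium, waste left in the gut from pupal development, which flies pass within their first several hours. It's also your best sign of a virgin, because a pale female that still has it is too young to have mated.

For your collections:

- Young males have the spot too, and their pale abdomens can look female, so check the genitalia and look for sex combs on the front legs.
- Females without the spot are still reliably virgin if you cleared every adult from the vial within the last 8 hours at 25°C, or about 16 hours at 18°C.
- Hold the females apart from males for three or four days before crossing. Virgins can lay unfertilized eggs, but larvae mean that one has mated.

You'll get the most by collecting in the morning, when emergence peaks.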